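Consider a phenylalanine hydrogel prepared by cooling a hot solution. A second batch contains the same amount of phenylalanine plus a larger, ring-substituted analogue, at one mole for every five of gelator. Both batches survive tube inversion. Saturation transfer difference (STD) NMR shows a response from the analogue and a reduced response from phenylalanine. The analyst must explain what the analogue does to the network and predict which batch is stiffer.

Establish where each component resides before interpreting either STD response. Unlike a protein, a fibre has no fixed number of sites. Even a bulky, visibly exchanging additive may become part of it. Gelator STD falls when the free pool grows, but can also fall when tighter binding slows release, so the decrease alone says nothing reliable about stiffness.

Begin with the dissolved material. Wait for proton intensities to plateau, then integrate fully relaxed spectra against a coaxial standard. Since rigid material is invisible, solid fraction = 1 − visible concentration/total concentration. Always compare gels with equal total gelator.

Next, acquire carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra, which select rigid material. Use wet gels, because drying deposits solutes. Broad additive peaks suggest disordered incorporation. Sharp peaks matching the pure additive, accompanied by new powder diffraction reflections, indicate separate crystals.

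Only then analyse STD. Saturate the network alone, for example at 0 ppm against a 40 ppm reference, for 0.25–6 seconds. Calculate (I₀ − Isat)/I₀, fit STD(t) = STDmax[1 − exp(−kt)], and compare initial slopes, STDmax × k.

| Additive evidence | Likely location | Expectation |
|---|---|---|
| STD and broad CP/MAS peaks | Within fibres | Plausibly stiffer if more gelator is solid |
| Weak STD only | At surfaces | Possibly unchanged |
| Neither signal | In solution | Softer if dissolved gelator rises |

In the last case, follow gelation kinetics for hindered nucleation or growth.

Check the assignment by measuring proton T₁ during warming. An incorporated, exchanging additive tracks the gelator, with similar values across its protons that diverge on melting. Strong negative nuclear Overhauser effects between the components also support association.

Finally, measure the storage modulus, regarding differences near 10% as possible noise. This scheme rests on limited evidence, with slower exchange inferred. Aromatic additives do not always stiffen gels, and STD misses molecules that exchange too slowly.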